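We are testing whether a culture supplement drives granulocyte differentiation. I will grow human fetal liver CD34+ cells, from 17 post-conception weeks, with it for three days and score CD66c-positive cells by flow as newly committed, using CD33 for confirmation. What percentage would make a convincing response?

Your starting cells come from second-trimester liver, where many CD34+ cells, possibly most, already carry CD66c and CD33. No endpoint percentage alone can therefore show new commitment. Baselines are poorly defined, so stain each donor on day zero, with the markers in separate channels and fetal fluorescence-minus-one controls. Check both on CD34+CD38−CD45RA−CD90+ cells to see how many phenotypic stem cells your score would miscount. Then compare frequency and intensity with matched vehicle cultures, and confirm commitment by sorting cells into colony assays.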